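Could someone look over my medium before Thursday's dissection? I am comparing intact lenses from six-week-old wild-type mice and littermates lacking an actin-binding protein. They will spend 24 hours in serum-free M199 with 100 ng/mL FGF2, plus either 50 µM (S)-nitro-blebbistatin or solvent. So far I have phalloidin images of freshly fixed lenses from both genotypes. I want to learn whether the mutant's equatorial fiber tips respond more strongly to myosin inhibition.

Cut FGF2 to 1 ng/mL in all four groups, using 10 µL of 1 µg/mL stock per 10 mL. Your concentration belongs to explant differentiation. In whole lenses, as little as 5–25 ng/mL tightens tip packing and damps normal protrusions, which could obscure your genotype difference.

Also lower nitro-blebbistatin to 40 µM. It works there, whereas 50 µM causes abnormalities you might blame on the mutation.

Support for these doses is mainly visual, so check your solvent controls against the fresh images, zone by zone from the fulcrum, before committing more animals.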